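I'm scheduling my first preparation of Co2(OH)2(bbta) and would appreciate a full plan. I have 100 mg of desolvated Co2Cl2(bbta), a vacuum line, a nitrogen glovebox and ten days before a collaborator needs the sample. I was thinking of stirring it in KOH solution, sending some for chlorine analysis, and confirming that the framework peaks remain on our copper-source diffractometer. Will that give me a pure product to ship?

Change the base to aqueous ammonia. With Co2Cl2(bbta), KOH can produce significant Co(OH)2 along with the framework you want, and a contaminated sample could pass both of your tests. The framework still forms and the chloride still leaves. This warning comes from a modest amount of powder diffraction evidence, and other labs' experience is mixed, so examine your own batch for the impurity.

The ammonia route removes essentially all the chloride and largely avoids Co(OH)2. It takes about a week.

1. Put your 100 mg of precursor in 100 mL of 1 M aqueous ammonia. Cap the vessel and leave it at room temperature for 24 hours.
2. Filter and repeat twice with fresh solution, for three soaks in all. Keep to the full volume and number, since it is unsettled whether less will do.
3. Filter and soak the solid in room-temperature water for three days. Replace the water every 24 hours until pH paper shows that the supernatant is no longer basic.
4. Filter, rinse with methanol, and heat the yellow-orange powder under vacuum at 160 °C for 12 hours.
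5. Transfer it to the glovebox and store it under nitrogen.
6. Collect a powder pattern and compare it with a Co(OH)2 reference as well as the framework pattern. Cobalt fluoresces under copper radiation, so use an energy-discriminating detector or a diffracted-beam monochromator to lower the background. A laboratory instrument may miss small amounts, so describe a clean result as having no detectable Co(OH)2.
7. Submit a portion for chlorine analysis to confirm that the exchange is complete.

Start the first soak today and book both measurements for day eight. Expect a crystalline framework with no visible Co(OH)2 reflections and less than about 0.01% chlorine. When you have those results, seal the sample under nitrogen and ship it.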